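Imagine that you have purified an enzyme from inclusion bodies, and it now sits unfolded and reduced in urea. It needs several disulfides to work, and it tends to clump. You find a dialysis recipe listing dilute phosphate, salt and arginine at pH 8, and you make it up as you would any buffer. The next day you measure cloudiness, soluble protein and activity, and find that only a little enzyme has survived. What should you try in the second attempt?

Set the pH of the phosphate first, add the arginine free base second, and then leave the acid on the shelf. You were taught to adjust pH last, so why break the habit? At 20–50 mM, the free base carries 20 mM phosphate from pH 8 to somewhere around 10–10.5. Up there, many proteins carry more negative charge, and disulfides reshuffle faster. Both plausibly favour folding over clumping. Titrate back, and you keep the arginine but may lose the benefit. Check your bottle, too, because arginine hydrochloride gives no such rise.

Now, this idea rests on one protein, and many others fold well at pH 8. So before risking your batch, split the buffer. Leave one part untouched, lower the others to 9 and 8, and dialyse a little protein against each. Measure total recovered activity at one common pH, because staying dissolved is no guarantee of being folded.

Remember that alkali also damages proteins. Use fresh urea, stay cold, and don't linger. If your protein is alkali-sensitive or has an isoelectric point near 10, choose another route.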